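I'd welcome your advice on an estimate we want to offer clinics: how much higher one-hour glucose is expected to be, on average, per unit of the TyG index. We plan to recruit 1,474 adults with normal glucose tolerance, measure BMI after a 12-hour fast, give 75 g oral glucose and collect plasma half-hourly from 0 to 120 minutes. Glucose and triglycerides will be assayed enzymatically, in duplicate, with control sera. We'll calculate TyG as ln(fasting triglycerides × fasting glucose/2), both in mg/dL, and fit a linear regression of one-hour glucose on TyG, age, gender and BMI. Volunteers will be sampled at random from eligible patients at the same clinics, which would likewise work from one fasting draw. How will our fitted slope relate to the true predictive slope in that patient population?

Your fitted slope should estimate the true predictive slope without systematic bias, differing from it by sampling error, which should be modest with 1,474 people. You are sampling randomly from the population where it will be used and measuring TyG from one fasting draw, as the clinics will. Day-to-day variation would flatten the slope relative to that for a person's long-term average TyG, but the single-draw slope is the one clinics need. Duplicate assays make little difference, since assay error is small beside biological variation.

Fasting glucose is part of TyG, so some of the association will reflect its correlation with one-hour glucose. That would matter if you were claiming a mechanism or added value over fasting glucose alone. For prediction it is legitimate information, and it will be present in the clinics' TyG values too.

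Report the coefficient and its 95% confidence interval as the average difference in one-hour glucose per TyG unit among adults with normal glucose tolerance of the same age, gender and BMI.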